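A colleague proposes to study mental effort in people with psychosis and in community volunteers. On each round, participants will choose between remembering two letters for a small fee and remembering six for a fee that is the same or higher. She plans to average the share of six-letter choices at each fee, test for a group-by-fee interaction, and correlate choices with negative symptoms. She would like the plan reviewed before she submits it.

Most people would begin as she does, with group averages and an interaction test. However, a flatter average curve can mean either that patients generally respond less to money or that a few take the longer list whatever it pays. Those few have perfectly flat curves, and her plan would not reveal them.

There is a precedent in handgrip tasks. In some samples, always picking the hard option is about three times as prevalent in schizophrenia or depression as in controls. In schizophrenia, the interaction can be significant with those people and not without them, while in depression they make the group look more eager at low pay. The excess does not turn up in every laboratory, and memory tasks may not share it, so she should test for it in her own participants.

I recommend the following additions.

1. She should list everyone who chooses six letters on every round, and state how many there are in each group and what percentage they represent.
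2. She should estimate the group gap at the lowest fee, at the highest fee and in the climb between them, each with a confidence interval, using all participants.
3. She should rerun those estimates, the interaction test and the negative-symptom correlation with the listed people left out of both groups.
4. She should compare the sizes and intervals across runs. An interaction can lose significance simply because fewer people remain.

These steps show what depends on the subgroup, but they do not make the trimmed result the correct one. In particular, if more patients than volunteers are dropped, a patient shortfall at the highest fee could come from the trimming itself.

I recommend approval with these changes. If the listed people are few, balanced between groups and barely affect the estimates, she should note their numbers and proceed as planned. If not, she should report the rates and both runs, and present any shortfall seen only after trimming as tentative.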